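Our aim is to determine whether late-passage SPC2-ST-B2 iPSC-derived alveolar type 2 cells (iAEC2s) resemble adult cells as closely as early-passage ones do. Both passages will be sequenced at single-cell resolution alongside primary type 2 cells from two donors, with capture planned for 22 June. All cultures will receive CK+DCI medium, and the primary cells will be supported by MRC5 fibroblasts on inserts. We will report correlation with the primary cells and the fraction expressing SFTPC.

Neither iAEC2 passage will receive feeders. Although common culture conditions would appear to be the better control, one week with MRC5 in CK+DCI lowers this line's SFTPC and gives rise to KRT17-high cells. We would then be scoring responses to fibroblasts along with any effect of passage.

Primary inserts will be seeded on 1 June with 5,000 sorted cells and 50,000 MRC5 cells each, and will remain unpassaged. Both iAEC2 passages will be plated on 15 June in Matrigel droplets at 400 cells/µL. Their plating date must be the same, because KRT17 and KRT8 rise with time even in feeder-free culture.

On 22 June, we will collect viable cells regardless of SFTPC reporter signal, with EPCAM selection for the primary cocultures. Uncultured cells from both donors will also be profiled, as cultured primary cells have fewer maturation and immune transcripts.

Differences from primary cells will be interpreted as reflecting culture conditions as well as origin. We will judge the effect of passage by scoring the two feeder-free samples against the same primary references.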